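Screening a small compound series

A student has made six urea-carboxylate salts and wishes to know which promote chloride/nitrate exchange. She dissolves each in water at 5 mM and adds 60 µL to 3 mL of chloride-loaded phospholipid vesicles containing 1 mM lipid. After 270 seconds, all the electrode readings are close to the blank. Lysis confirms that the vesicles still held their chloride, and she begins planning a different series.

Abandoning these salts would be premature. Self-associating amphiphiles that produce modest efflux from DMSO may produce no significant efflux from plain water. DMSO is therefore the better first choice, and all six should be retested as follows.

1. Prepare each salt at 5 mM in neat DMSO.
2. Deliver 60 µL straight into the stirred suspension, without premixing it with buffer. This supplies 0.3 µmol of compound to 3 µmol of lipid, or 10 mol%.
3. Try larger additions, such as 120 µL for 20 mol%, since half-maximal doses can be high. Pair each with an equal volume of DMSO alone, and stop when solvent leakage becomes appreciable.
4. Fit blank-corrected efflux at 270 seconds to the Hill equation to estimate the dose releasing half the chloride.

This preference rests on one compound family, and experience elsewhere is mixed. Some members are similarly potent from DMSO and 95:5 water/ethanol in a pH-gradient assay, a contrast that remains unexplained. The student should therefore test representative salts from all three solvents at an identical dose on a single vesicle preparation, and specify the stock solvent and concentration beside each potency.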